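When does tidying a dataset remove the thing being sought? Microbiologists who sort gut bacteria with a sugar-binding protein often delete species undetected before sorting. Yet sorting can concentrate rare binders until they first become detectable. The filter demands abundance, which a binder need not have, so it loses one whole class of real cases.

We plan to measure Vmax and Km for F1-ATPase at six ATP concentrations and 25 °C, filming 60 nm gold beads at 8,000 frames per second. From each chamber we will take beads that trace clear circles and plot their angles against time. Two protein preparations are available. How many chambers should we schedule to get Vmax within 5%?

Here too, admission depends on something other than the activity being studied.

| | Bacteria | Motors |
|---|---|---|
| Wanted | Binding | Rotation |
| Demanded | Detection before sorting | A clear circle |
| Lost | Rare binders | Rotors resembling blobs |

Replication cannot restore an excluded class. With F1, that class can include most rotors, and circles can be disproportionately slow. Vmax may be about a fifth too low however many chambers you run, while Km and the fit look normal.

Change the analysis before scheduling. Angle tracking loses turns in noisy traces, so both select and measure beads from the power spectrum of x + iy.

- Track everything, removing bead pairs and jumping tracks.
- Above drift frequencies, score forward power F against reverse power R as sum(F − R)/sum(F + R).
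- Start by requiring 0.15 overall and 0.2 while spinning, tightening until almost no beads pass without ATP.
- Read speed from the center of a Gaussian fitted to F − R.

Pilot both preparations this way, and set the chamber count from the variation in those speeds.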